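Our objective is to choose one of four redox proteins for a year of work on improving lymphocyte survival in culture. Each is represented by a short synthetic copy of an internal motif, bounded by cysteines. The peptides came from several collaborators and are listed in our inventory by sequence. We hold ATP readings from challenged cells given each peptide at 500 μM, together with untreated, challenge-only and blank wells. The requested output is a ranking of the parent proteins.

These readings depend on each peptide's ends as well as its residues. A terminal-cysteine peptide that rescues cells when acetylated and amidated can severely harm them when uncapped. Ranking directly by ATP could therefore discard the best protein because of how its fragment was ordered.

We will first retrieve every synthesis certificate. Low readings from peptides with free ends (H-, -OH) will be treated as suspected toxicity and will not count against the parent protein, for which no such hazard is established. Any peptide lacking either cap will be remade with Ac- and -NH2, which also better represents an internal segment.

Because this toxicity is barely characterized, old and new batches will be tested without challenge at 10 to 600 μM under screening conditions. Viability will equal 100 × (treated − blank)/(untreated − blank), with about 90% required to proceed.

We will then repeat the challenge using reduced, capped peptides and matched reductant controls. Rescue of both ATP and membrane integrity will determine a provisional ranking, to be confirmed with the whole proteins.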